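A weakly anchored object can move during an experiment, changing what is measured.

When ionic liquids are deposited on thin evaporated carbon to study wetting, large doses can push the carbon aside. Droplets then rest on the underlying support, although the coating was complete when first checked.

Similarly, flowing medium can detach membrane bulges from antibiotic-treated bacteria. Freed bulges stop growing and persist, which probably contributes to longer average survival. In both cases, physical displacement is read as a property of the specimen.

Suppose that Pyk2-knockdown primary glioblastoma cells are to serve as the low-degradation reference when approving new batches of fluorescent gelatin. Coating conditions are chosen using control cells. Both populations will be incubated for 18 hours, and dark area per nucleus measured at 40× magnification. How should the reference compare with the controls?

The gelatin corresponds to the carbon, and cell traction to the liquid or flow. Since displaced gelatin leaves darkness too, the supposedly low reference may equal or exceed the controls, and a batch could be wrongly judged insensitive to digestion.

Pyk2 knockdown can cause these cells to tear a coating that controls leave in place, probably through increased tension. A cell-free trial would therefore miss the problem. Inspect raw images from both populations, and outline, blind, any sharp gaps bordered by bright folds. Record their area separately, exclude gaps and folds before estimating background and thresholding, and divide the remaining dark area by nuclei in the same regions.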